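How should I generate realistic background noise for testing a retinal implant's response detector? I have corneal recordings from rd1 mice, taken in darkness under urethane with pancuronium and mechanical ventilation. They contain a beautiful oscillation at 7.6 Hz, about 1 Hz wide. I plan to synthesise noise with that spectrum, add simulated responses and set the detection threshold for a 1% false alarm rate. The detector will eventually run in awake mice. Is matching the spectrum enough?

Get a different spectrum first, because yours carries urethane's signature. That drug slows the rd1 oscillation to 7-8 Hz and removes roughly 4 Hz of its width. With ketamine/xylazine, expect a peak at 10-15 Hz that is about 5 Hz wide, a frequency consistent with isolated retina. Pancuronium and ventilation do not cause the shift.

Your synthetic noise would be too slow and too predictable. A detector tuned to ignore it could fire repeatedly on a broader, faster rhythm, making your 1% figure meaningless.

Record new mice under intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg), giving 10% ketamine supplements before the hour is up. Leave out benzodiazepines, which can suppress the rhythm. Spontaneous breathing is adequate for rd1. Average five-second spectra per eye, then fit log power as an aperiodic background plus Gaussians. Synthesise noise from each animal's fit, excluding the urethane data, and set your threshold on that.

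The evidence is thin and does not cover awake animals, so keep the detector adjustable and recheck false alarms on awake, unstimulated recordings.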